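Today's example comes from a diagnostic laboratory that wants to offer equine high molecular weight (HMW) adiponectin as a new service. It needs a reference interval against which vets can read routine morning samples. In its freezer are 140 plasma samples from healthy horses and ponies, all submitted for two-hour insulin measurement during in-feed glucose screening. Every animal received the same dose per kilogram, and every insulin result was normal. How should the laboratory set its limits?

The usual approach is to assay the archive and take the central 95% of values, but that would describe animals that have just eaten glucose. Expect that meal to raise HMW adiponectin by around 20 to 50 percent. People overlook this because total adiponectin stays fairly flat. The lower limit could end up too high, so healthy horses sampled at rest would be flagged as low.

Could we just scale the limits down? No, because some animals don't rise at all, while mares and ponies tend to rise more. Normal insulin results offer no protection either, as the rise also occurs without insulin dysregulation.

The laboratory needs resting plasma. It should retrieve the pre-meal tubes, if they were kept and the feeding history is known. Otherwise, it should bleed healthy animals after three hours or more without hay or concentrates, before any test meal. It can then take the 2.5th and 97.5th percentiles of those values. The submission form should require the same conditions, since a patient bled after glucose could pass as normal despite a low resting concentration.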